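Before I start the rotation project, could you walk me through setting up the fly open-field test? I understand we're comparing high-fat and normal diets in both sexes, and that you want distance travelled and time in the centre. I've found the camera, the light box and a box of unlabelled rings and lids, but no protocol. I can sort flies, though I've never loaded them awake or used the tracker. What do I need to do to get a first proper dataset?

Start with a pilot of about eight spare flies, taken right through tracking, before setting up the diets. These are my suggested starting settings.

1. Pick matching rings, ideally 5 to 8 cm across, with clear, snug lids and 3 mm from floor to lid. Measure and label them. Avoid shallower ones even if flies can walk in them, because a low ceiling can alter paths and centre movement more in the larger females, mimicking a sex difference. Even 3 mm may not suit unusually large flies, so if yours are big, pilot each group at a greater height too.
2. Fix the camera above the light box, lock focus and exposure, and film at 30 frames per second with a ruler visible. Check that the floor stays near 25 °C.
3. Practise loading one awake fly per arena with an aspirator, sliding the lid shut behind it. Allow five minutes to settle, then record for ten.
4. In the tracker, set the scale, outline each arena and adjust the threshold until only the fly is detected. Watch the overlay for jumps, and define the centre as the inner half of the radius. Low centre times are normal.
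5. Sort young adults by sex and give them five to seven days on each diet, with no carbon dioxide for the last two. High-fat food is sticky, so lay vials sideways and change them every two days.
6. Aim for 30 flies per sex and diet, from several vials over at least three days. Test at the same time daily, mix groups across arenas, clean between flies and log each fly's vial, arena and video.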